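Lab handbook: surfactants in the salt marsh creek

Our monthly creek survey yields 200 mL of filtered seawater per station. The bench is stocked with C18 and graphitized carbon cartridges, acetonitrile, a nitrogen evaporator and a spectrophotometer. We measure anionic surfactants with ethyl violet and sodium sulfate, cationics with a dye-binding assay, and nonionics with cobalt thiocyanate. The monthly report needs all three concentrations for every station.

1. Load C18 first, then pass its flow-through over carbon. Anionics are recovered mainly from C18, cationics mainly from carbon, and nonionics from both.
2. **Elute into two vials, using 8 mL of acetonitrile each, and never combine them.** Even one part anionic to five parts cationic substantially suppresses the cationic reading. Cationics in fivefold excess can roughly triple the nonionic reading.
3. Dry under nitrogen and redissolve each residue in 4.0 mL of ultrapure water, enough for three assays.
4. From each vial, assay 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. All six measurements are needed because the classes separate only partly.
5. Subtract the matching cartridge blank, divide by the calibration slope and multiply by any additional dilution to obtain extract concentrations.
6. Only now add them, class by class: (C₁ + C₂) × 4.0/200.
7. Check replicate extracts with a cationic spike, since leftover anionics can cause false nondetects.
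8. Process a mixed saltwater standard and report its recoveries. These are poorly established, and over half the cationics may be lost.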